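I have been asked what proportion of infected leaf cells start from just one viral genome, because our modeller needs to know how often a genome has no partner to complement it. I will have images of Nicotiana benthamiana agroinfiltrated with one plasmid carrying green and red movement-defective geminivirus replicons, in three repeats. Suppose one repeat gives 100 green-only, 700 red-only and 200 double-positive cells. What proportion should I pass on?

I should estimate founder number and colour share together from all three counts, and only then calculate the single-founder proportion. The shortcut of assuming 50:50 gives only a lower bound on the mean. Linked replicons can contribute very unequally, for reasons that remain unknown, and the shortcut can then be up to about half too low. That would exaggerate how often genomes are alone.

First, I'll check that the thresholds came from single-colour controls and that each group has at least ten 2.4 mm² fields.

Second, I'll call the green-only, red-only and double-positive counts G, R and B. The green mean is ln(1 + B/R), here 0.25, and the red mean is ln(1 + B/G), here 1.10. So λ is 1.35, and the green share, p, is about 0.19.

Third, I'll compare this with the equal-share value, 4 artanh[B/(G + R + B)], which is 0.81. If the gap exceeds repeat-to-repeat error, that value is too low.

Fourth, I'll pool the repeats with one λ and a separate p for each. I maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr uses 1 − p in place of p.

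Fifth, I'll convert λ to the proportion of infected cells with exactly one founder, λ/(exp(λ) − 1). For these supposed counts, that is about 47%, whereas the shortcut would give about 65%. The choice decides whether lone genomes appear to found most infected cells. I'll bootstrap plants through the whole calculation for an interval.

All this assumes independent Poisson founders and no spread, and its accuracy against a known founder number isn't established. Since the answer hangs on λ, I'll also compare linked and separate constructs at OD 0.05 and 0.5. A stable λ would argue against a limiting inoculum.

I'll send the modeller the proportion from the pooled three-count fit, with its interval and assumptions.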